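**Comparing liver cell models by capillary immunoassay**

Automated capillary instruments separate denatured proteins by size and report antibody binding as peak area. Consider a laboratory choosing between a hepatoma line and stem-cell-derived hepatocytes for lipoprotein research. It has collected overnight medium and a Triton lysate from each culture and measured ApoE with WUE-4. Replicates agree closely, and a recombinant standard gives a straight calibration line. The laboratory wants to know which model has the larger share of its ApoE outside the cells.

The natural first move is to convert peak areas to amounts with the calibration line. This assumes that all ApoE binds the antibody equally well. However, WUE-4 responds more weakly to sialylated ApoE, even when the protein is denatured. Secreted ApoE can carry much more sialic acid than cellular ApoE, so the extracellular share comes out too low, by a margin that may differ between models. Neither calibration nor integrating every peak restores the missing signal.

The essential step is to remove the sialic acid before measuring.

1. Use lysates in 1% Triton X-100 with protease inhibitors. Withhold SDS, which can inactivate the enzyme. Concentrate dilute medium on a 10 kDa filter if needed, checking recovery.
2. Divide every medium and lysate into two equal portions. Give one broad-specificity neuraminidase and the other buffer, and incubate both at 37°C, initially for one hour.
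3. Denature the portions and analyze each pair in the same run. Include enzyme alone to reveal cross-reactivity.
4. Verify that slower species shift toward a lower apparent mass and that further digestion adds no area. Run dilutions, since stronger signals may leave the linear range.
5. Divide total digested area by total mock area to obtain each sample's gain. Unequal gains show that the untreated comparison was biased.
6. Scale the digested areas to the whole culture, giving M for medium and C for cells. Compare the models using M / (M + C).

This fraction describes where ApoE resides at harvest, after any reuptake and degradation. The evidence for the detection bias is limited to conventional WUE-4 blots of cultured liver cells, so the paired portions also establish its size on the capillary instrument. No universal correction factor is available. Before committing to a model, confirm a decisive difference by mass spectrometry of unglycosylated ApoE peptides.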